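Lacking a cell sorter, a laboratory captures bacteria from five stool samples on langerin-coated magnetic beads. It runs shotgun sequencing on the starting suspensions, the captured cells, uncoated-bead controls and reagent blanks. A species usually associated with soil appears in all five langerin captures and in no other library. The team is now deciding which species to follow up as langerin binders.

Test the soil species in pure culture, and leave it out of the enrichment ranking. Captured abundance is proportional to starting abundance times capture probability, so beads can raise a rare binder above the detection limit. With no measured starting abundance, its enrichment cannot be calculated. Recurrence with clean controls still points to capture, which depends on a cell's surface wherever that cell came from. Discarding it could therefore lose a binder. Require langerin staining that falls with 20 µg/mL mannan and, separately, 10 mM EGTA. Gut residence would need independent evidence.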